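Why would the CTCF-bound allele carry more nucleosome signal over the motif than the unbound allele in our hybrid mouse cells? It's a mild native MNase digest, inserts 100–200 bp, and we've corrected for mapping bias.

Most likely, your window is counting CTCF's own protection as nucleosome. In a mild native digest, CTCF can stay bound, and its sites can yield central fragments of about 122 to 137 bp, tailing into the core nucleosome range. These may also include fragile nucleosomes. Mild digestion also releases open chromatin first, so the bound allele is overrepresented while the unbound one stays in longer fragments that you exclude. Mapping correction addresses neither effect.

The sizes vary between protocols, so check by plotting fragment length against midpoint for each allele, aligned and oriented on the motif. If the bound allele is also higher across the surrounding kilobase, preferential release is contributing. Replot the central class separately from about 162 to 188 bp midpoints, leaving out 147 bp and setting the minimum above where the central cluster fades. The bound allele should show a short-fragment peak on the motif and a long-fragment gap between phased nucleosomes. Use identical windows, normalise each allele to its own distant flanks, and use variants outside the motif where possible so that allele assignment doesn't itself select for fragments crossing it.

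That gap could still hide fragile nucleosomes. To settle it, digest with about 1, 4 and 16 times your current enzyme and keep fragments down to 40 bp. The central signal may shrink to a footprint under 80 bp. Do allele-specific H3 and CTCF ChIP on light and heavier digests before naming the particle. Central H3 that falls with digestion suggests fragile nucleosomes, while CTCF without H3 favours the factor complex.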